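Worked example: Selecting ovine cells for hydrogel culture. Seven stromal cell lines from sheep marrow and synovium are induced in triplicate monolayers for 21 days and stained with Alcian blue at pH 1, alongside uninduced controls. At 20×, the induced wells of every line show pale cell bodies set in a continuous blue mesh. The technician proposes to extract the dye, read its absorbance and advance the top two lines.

The pale cells within a blue mesh show that the dye is bound to deposited matrix. Extraction misleads when some lines hold their colour inside the cells, since these can match good lines in absorbance yet form little cartilage. Here all seven stain extracellularly, so the proposal is sound.

Extract each well in the same volume of guanidine hydrochloride, read the absorbance near 600 nm, and subtract the matching uninduced value. Advance the two highest means, regarding differences within triplicate scatter as ties, and confirm cartilage formation in the hydrogels as usual.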